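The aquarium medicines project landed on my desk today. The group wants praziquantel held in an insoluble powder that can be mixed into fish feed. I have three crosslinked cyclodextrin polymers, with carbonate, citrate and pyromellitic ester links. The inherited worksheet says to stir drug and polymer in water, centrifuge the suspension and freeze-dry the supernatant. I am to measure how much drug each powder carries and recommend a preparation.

My first concern is how little praziquantel will dissolve. Water favours binding in cyclodextrin cavities, but presumably only dissolved molecules can reach those cavities or the spaces between crosslinks. The worksheet also throws away whatever loaded polymer sediments. Soaking in concentrated ethanolic drug and keeping the solid can give around ten times the loading, despite weaker binding. I will work in this order.

1. I will confirm that absolute ethanol dissolves the drug completely at 10 mg/mL.
2. I will wet a little of each polymer with ethanol and reject any that dissolves or turns sticky. Carbonate is my first choice, and the pyromellitic ester is the one to watch.
3. I will stir 100 mg of carrier with 200 mg of drug in 20 mL for 48 hours, in darkness at room temperature.
4. I will filter and dry the solid at 25 °C for about three days. Around nine tenths of the drug should stay in the filtrate.
5. Alongside, I will run each polymer in water and in 50% ethanol, recovering the same fraction so that solvent is the only difference.
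6. I will extract 20 mg of each product in 10 mL of a good drug solvent suitable for my UV wavelength, sonicate for an hour, stir overnight and assay. Loading is 100 × drug mass / carrier mass. I must name that denominator, because total product mass gives a smaller figure.

Extraction will count surface deposits and leftover crystals too. Against a physical mixture of matching composition, I will look for no crystals under the electron microscope, shifted or masked infrared bands, broader drug signals in solid-state NMR, and release without an early burst.

This approach has a narrow evidence base and an unproven mechanism, so my own measured loadings will decide the recommendation.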